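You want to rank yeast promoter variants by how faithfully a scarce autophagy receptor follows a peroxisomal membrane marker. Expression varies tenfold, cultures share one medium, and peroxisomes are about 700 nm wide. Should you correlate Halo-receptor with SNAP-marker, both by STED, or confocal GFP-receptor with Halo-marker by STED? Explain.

Model answer: The candidates differ in a trait that itself affects the ranking statistic, which favours those richest in it. Disease genes likewise look unusually connected partly because of the biological functions they belong to.

Here the trait is expression. Weak promoters probably leave so few detected molecules per STED spot that chance dilutes the correlation, and faithful variants would be rejected.

Choose the second design. A scarce receptor's STED image can reveal its location while being too sparse for correlation. Halo labels more densely than SNAP, so it belongs on the marker defining the contour. Sample confocal GFP along that STED contour, as these organelles exceed the confocal limit. Confirm adequate signal with the weakest promoter, and report intensity alongside every coefficient.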